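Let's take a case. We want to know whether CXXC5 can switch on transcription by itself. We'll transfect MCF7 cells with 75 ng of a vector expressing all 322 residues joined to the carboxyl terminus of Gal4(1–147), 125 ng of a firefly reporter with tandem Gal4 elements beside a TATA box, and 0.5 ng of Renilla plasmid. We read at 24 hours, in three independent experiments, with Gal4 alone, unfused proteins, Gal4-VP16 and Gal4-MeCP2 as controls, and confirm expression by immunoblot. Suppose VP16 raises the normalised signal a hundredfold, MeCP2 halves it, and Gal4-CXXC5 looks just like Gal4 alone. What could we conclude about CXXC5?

I think of the Gal4 assay as built around modular activation domains such as VP16's. It assumes that the passenger folds as a fusion, lets Gal4 reach its sites, and recruits machinery available in the host cell. CXXC5 is a small nuclear protein that normally works on DNA, with a largely disordered amino-terminal region and a compact zinc-binding domain near its carboxyl terminus. That seems a reasonable passenger, and MCF7 cells, which express it naturally, are a reasonable host.

Where it differs from VP16 is that its CXXC domain binds unmethylated CpG. Could the fusion be drawn away to genomic CpG islands or plasmid backbones? The immunoblot would not tell me. But to erase real activation, this would have to leave the Gal4 elements nearly empty. The fusion is overexpressed, Gal4 binds its tandem sites tightly, and full-length transcription factors commonly activate as Gal4 fusions while retaining their own DNA-binding domains. I could believe some weakening, but complete masking of a strong activator seems unlikely.

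I also wonder whether CpG binding could stimulate the Renilla plasmid and cancel a firefly increase. The two effects would have to match closely, despite only the firefly reporter having dedicated Gal4 sites. The raw Renilla counts and unfused CXXC5 control would expose such an effect. Meanwhile, VP16 shows ample room for activation, and MeCP2 shows that the baseline can fall, although that is a much narrower window.

I would conclude that full-length CXXC5 has no detectable autonomous activation function when tethered to this minimal promoter in MCF7 cells, and shows no evident repression either. It probably does not switch on transcription by itself under these conditions. It could still regulate its natural targets through partner proteins, chromatin or signals that this reporter does not supply.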